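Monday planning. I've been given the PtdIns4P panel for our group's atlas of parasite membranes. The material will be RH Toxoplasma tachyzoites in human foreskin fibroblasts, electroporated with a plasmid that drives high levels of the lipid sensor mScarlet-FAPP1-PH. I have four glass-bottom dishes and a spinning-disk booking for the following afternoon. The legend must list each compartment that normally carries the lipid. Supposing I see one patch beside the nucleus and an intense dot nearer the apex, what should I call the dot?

Before I name it, I need to know whether it would be there without my sensor. In cultured RH tachyzoites, heavy expression of FAPP1-PH often creates exactly such a dot. It is separate from the Golgi and is made of unusually small vesicles filled with the cargo of dense granules, a class of secretory organelle. My instinct would be to photograph the most striking cells, and that would put a sensor-made compartment in the atlas.

So one of my four dishes goes to antibody staining. I'll fix it 24 hours after electroporation and stain for the granule protein GRA3. Using the red signal, I'll choose roughly 50 bright vacuoles, 50 dim ones and 50 with no sensor, a vacuole being the compartment that holds one family of parasites. Then I'll hide the red channel and count apical clusters by GRA3 alone. That is the essential part, because the sensor can't tell me anything about cells that lack it. The untransfected group should come in at around a percent or two.

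If the other groups match it, I keep the sensor and compare the dot with the Golgi marker TgSORTLR. If the count climbs with brightness, the dot is induced and stays out of the legend.

In the second case I'll work from faint cells, where the expected pattern is Golgi plus small apical vesicles. How faint is faint enough hasn't been pinned down, so I'll take the range whose GRA3 staining looks like that of sensor-free neighbours and score it again to confirm. The atlas pictures must come from the three live dishes, since fixing FAPP1-PH adds a diffuse haze.

Should the faint cells prove too noisy, I'll move to GOLPH3, which binds the lipid less tightly, leave out its rare very bright cells, and repeat the count. Today I'll reserve the GRA3 antibody and mark dish four for fixation.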